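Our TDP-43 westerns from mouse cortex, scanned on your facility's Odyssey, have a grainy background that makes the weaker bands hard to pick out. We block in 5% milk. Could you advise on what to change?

My first suspect is the membrane, since standard PVDF autofluoresces, especially at 700 nm. Use low-fluorescence PVDF or nitrocellulose, and detect TDP-43 at 800 nm.

Next is undissolved milk or aggregated secondary. Block in Intercept or fresh, filtered milk without Tween, spin the secondary, and use it at 1:15,000 to 1:20,000 with 0.1% Tween, adding 0.01% SDS for PVDF. Wash four times for five minutes and rinse in plain TBS. Clean the scanner glass and trays too, as dust and Coomassie residue fluoresce.

To find the source, scan the empty glass, then untreated, blocked and secondary-only membrane scraps, and see where the grain appears. If all are clean, the weak bands are probably near the detection limit, and high-sensitivity chemiluminescence is your best fallback.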